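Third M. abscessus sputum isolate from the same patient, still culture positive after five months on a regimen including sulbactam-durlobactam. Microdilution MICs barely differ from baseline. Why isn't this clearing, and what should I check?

My best bet is that the drugs aren't adequately reaching or killing organisms in cavities, mucus or biofilm, which MICs don't measure. Five months of positivity is common with M. abscessus and needn't mean new resistance.

- Check CT for cavities or resectable disease, and review airway clearance, adherence and dosing.
- Check the partner drugs, since durlobactam mainly protects another β-lactam, such as imipenem, and sulbactam adds little. Retest the actual combination alongside the baseline isolate.
- Compare baseline and latest durlobactam MICs by agar dilution, because broth can miss acquired resistance. A repeatable rise of fourfold or more suggests reduced susceptibility, though its effect on treatment is unknown.
- Confirm subspecies, erm(41), rrl and rrs status, and read clarithromycin at 14 days, because early readings miss inducible resistance.
- If the agar MIC rises or those checks are unrevealing, sequence the first and latest isolates for reinfection or adaptation, including ponA1 loss, which can confer durlobactam resistance.

Continue monthly cultures and seek specialist review now, including surgery, rather than adding a single drug to a failing regimen.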